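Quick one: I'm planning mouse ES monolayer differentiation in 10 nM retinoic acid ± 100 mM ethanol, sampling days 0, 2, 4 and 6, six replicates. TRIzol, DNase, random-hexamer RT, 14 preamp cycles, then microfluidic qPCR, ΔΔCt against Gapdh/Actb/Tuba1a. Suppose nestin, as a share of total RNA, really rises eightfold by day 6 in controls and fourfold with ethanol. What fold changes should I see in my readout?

I start from what ΔΔCt reports, which is nestin's fold change divided by the geometric mean fold change of the three references. I would recover eight and four only if that mean stayed constant as a share of total RNA.

I doubt it will over six days in retinoic acid. Tuba1a is strongly induced during neural differentiation, Actb tends to shift as compact colonies spread and rebuild their cytoskeleton, and Gapdh can fall as cells leave the highly glycolytic stem state. Averaging only helps if those changes happen to cancel. As a rough illustration, if Tuba1a rises sixfold, Actb doubles and Gapdh falls to two thirds, the normaliser doubles, and eightfold reads as fourfold. Ethanol could also change the normaliser by slowing or diverting differentiation. If it rose only 1.3-fold in that arm, the true fourfold would read as about threefold, hiding most of the ethanol effect.

I also wonder about preamplification, since small efficiency differences compound over 14 cycles. But a consistent bias for each assay cancels against day 0, and this cycle number is routine at suitable input, so I would not expect anything near a twofold error from it.

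So I expect the readout to understate nestin induction, probably falling below eightfold in controls and below fourfold with ethanol, with the gap between the arms possibly narrowed too. The exact values cannot be predicted without measuring the reference drift. I would add several candidates such as Rpl35, Rps5, Tbp and Ppia to the preamplification pool and chip, check their Cts at equal RNA input across all days and both treatments, ideally with an RNA spike-in, and normalise to those that stay flat. That should bring the values back near eight and four.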